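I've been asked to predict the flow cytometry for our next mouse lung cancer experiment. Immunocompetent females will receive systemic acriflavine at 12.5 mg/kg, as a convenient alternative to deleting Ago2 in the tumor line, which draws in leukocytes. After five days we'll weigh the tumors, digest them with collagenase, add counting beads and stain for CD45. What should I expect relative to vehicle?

The obvious worry is that smaller tumors yield fewer cells, but weights and beads will let me express the counts per milligram.

What bothers me more is that I'm predicting a whole-body treatment from a change made in a single cell type. When the cells being counted are themselves exposed, any direct effect on them is added to the signal they get from their neighbors, and can outweigh it. With the knockout, untouched leukocytes respond to altered cancer cells. With the drug, the leukocytes and their dividing precursors are dosed too, and acriflavine also inhibits topoisomerases. Borrowing the knockout's number could therefore put my forecast far too high, and I might dismiss a real fall as a bad digest.

The size isn't something I can derive. What is known for this system is that deletion can triple CD45+ cells while this dose roughly halves them. The drug can nonetheless slow growth equally well, and do so without the T and B cells that the knockout needs. Off-target toxicity is plausible, though inhibition of host Ago2 isn't excluded.

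I'll write down about half of vehicle, provisionally, because findings differ between labs. To check it, I'll include knockout and wild-type tumors on day five and add a later harvest. If counts fall, I'll examine blood, spleen and treated knockout tumors, where losses would point beyond Ago2 in the cancer cells. Before we call the drug an alternative, I'll also test both interventions against their controls in normal and Rag2-deficient hosts.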